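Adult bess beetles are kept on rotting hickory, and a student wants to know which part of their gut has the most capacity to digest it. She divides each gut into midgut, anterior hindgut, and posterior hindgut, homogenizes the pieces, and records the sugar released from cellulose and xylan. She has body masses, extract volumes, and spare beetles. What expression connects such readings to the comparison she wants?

Separate the contents from the wall before homogenizing anything. The need for this follows from what enters the tube.

A segment contains luminal activity L and wall activity W, so its homogenate reports T = L + W. Midgut wood is enclosed by the peritrophic membrane, and wall enzymes are thought to act on soluble products. The quantity relevant to solid wood is therefore L.

Define the luminal share as f = L/T. For midgut m and hindgut h, it follows that

Lh/Lm = (Th/Tm) × (fh/fm).

Whole segments supply only the first factor. Hindgut activity is mostly luminal, but the midgut share can be as low as a fifth, so the missing factor can be large enough to reverse the ranking. Dividing by body mass leaves it untouched.

Each part of the procedure now has a purpose.

1. To express results per gram, weigh the beetles in each replicate, calling their total mass M.
2. To isolate L, lay each compartment in its own 100 µL of cold buffer at luminal pH. Slit it, open any peritrophic membrane, and rinse without scraping. Sonicate the fluid with all its wood in one tube and the wall in another.
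3. To recover dissolved enzyme, take the supernatant after 10 minutes at 20,000 × g and 4°C.
4. To recover bound enzyme, wash the pellet with protease inhibitor solution, treat it with mild lysis detergent on ice for 10 minutes, and clarify.
5. Measure each extract's blank-corrected rate r, in µmol reducing sugar per minute, at the compartment's pH.

With extract volumes V and assayed volumes v, the two luminal extracts give

L = (r₁V₁/v₁ + r₂V₂/v₂)/M.

The wall extracts give W in the same way. Add both hindgut compartments to obtain Lh, form Lh/Lm within replicates, and report every component.

Intact segments from additional beetles should give approximately L + W. Evidence for reversal is limited to one species, so measure f. Where fh and fm are similar, whole segments rank the regions adequately.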